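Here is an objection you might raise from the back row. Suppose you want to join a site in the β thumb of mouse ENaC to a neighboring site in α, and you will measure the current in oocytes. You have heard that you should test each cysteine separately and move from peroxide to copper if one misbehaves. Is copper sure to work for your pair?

No. It works for mouse αE557C/γQ398C, but for yours the dose and time are starting values. What holds firm is the need for controls: in oocytes, one engineered ENaC cysteine can produce extra peroxide inhibition that DTT does not reverse, so exceeding wild type proves no link. Put wild type, both singles and the double through peroxide and DTT. If either single shows that extra loss, give all four 1 µM copper sulfate for 40 seconds in fresh oocytes, and accept only inhibition that needs both cysteines, survives washing and reverses with DTT.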